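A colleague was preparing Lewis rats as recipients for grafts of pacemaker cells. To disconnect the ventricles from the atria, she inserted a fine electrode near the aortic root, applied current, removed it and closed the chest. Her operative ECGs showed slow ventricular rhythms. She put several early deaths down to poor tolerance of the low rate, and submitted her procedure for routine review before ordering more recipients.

Switch to a smooth, blunt 0.8 mm electrode held against the outside of the heart. An embedded electrode tends to fuse to the myocardium while powered and lacerate it on exit. The dead rats should therefore be examined for blood in the chest before bradycardia is blamed. Penetration adds this risk without being necessary for persistent block.

Round and polish a wire of that diameter rather than substituting a 2 mm tip, which generally contacts the aorta with lethal results. Retract the right auricle using a pointed cotton swab, and seat the wire gently in the space between the fat pad and aorta, sparing the vessel itself. Use coagulation mode at 25 W for 3 seconds, with a single repeat if block has not appeared a minute later. Monitor recovery closely for two hours.

Findings differ among laboratories, and these dimensions are meant for Sprague-Dawley males near 200 g. She should try them in a few ungrafted Lewis rats, checking five-minute ECGs at weeks one, two and four, and trichrome sections against unpowered shams. Short recordings can miss intermittent conduction, which might later be mistaken for graft activity.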